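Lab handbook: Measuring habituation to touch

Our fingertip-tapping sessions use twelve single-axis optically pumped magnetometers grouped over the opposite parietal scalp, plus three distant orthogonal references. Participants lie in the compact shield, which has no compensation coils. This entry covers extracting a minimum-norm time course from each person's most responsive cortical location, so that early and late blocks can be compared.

These recordings sum brain fields and nearly uniform environmental fields, some of which survive reference regression. That residue can displace the maximum, so habituation gets measured in the wrong place.

1. Filter, drop bad channels and regress out the references. Bad channels would otherwise contaminate the others in step 2.
2. Apply first-order homogeneous field correction to remove uniform fields. Multiply the data by M = I − N pinv(N), where N holds the n unit sensor orientations as rows.
3. Multiply the lead field by M and whiten at rank n − 3, because the model must reflect what was removed.
4. Process the same trials without correction. For both versions, compute sensor and source SNR as |peak mean − baseline mean| / baseline standard deviation. Amplitude alone misleads, since losing half the signal is worthwhile if more of the noise goes.
5. Keep the correction if SNR rises across participants and the maxima sit near the central sulcus. Check rather than assume, because it can hurt when interference is weak.
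6. Extract early and late responses with one pipeline, so processing differences cannot imitate habituation.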